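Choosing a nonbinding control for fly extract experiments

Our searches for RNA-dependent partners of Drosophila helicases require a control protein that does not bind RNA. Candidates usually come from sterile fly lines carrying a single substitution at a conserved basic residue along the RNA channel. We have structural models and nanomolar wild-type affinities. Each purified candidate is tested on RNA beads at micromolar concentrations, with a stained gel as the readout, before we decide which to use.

Most people pick the most severe allele and expect an empty lane. However, a sterile fly can make a helicase that pulls down almost normally.

1. Count the surviving contacts, because a long channel often tolerates losing one outer backbone contact. Favor buried, base-specific or multiple substitutions, and confirm folding.
2. Calculate the bound fraction as [S − sqrt(S² − 4PR)]/(2P), where P is total protein, R is total RNA sites and S = P + R + Kd. Excess micromolar RNA can conceal a tenfold weakening of nanomolar binding.
3. Estimate wash survival without rebinding as exp(−koff × t), using the dissociation rate and total wash time. If wild type retains 90%, doubling the rate still leaves 81%.
4. Normalize to input, then titrate candidates against trace RNA in a gel shift. Matching bands do not prove matching affinities, and tolerance of single substitutions differs among labs' reports, so verify each candidate.
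5. Test protein partners, since exposed residues may bind them directly. Compare cysteine alleles with serine to detect disulfide artifacts.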